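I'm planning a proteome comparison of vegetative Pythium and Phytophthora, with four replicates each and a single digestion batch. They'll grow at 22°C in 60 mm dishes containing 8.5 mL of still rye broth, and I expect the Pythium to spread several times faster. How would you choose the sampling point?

You have two consumers eating through a limited supply at different speeds. Whenever groups end up unequally fed, diet gets confused with the intended comparison. Worm researchers risk this when high doses of ethanol-dissolved auxin, meant to remove a tagged protein, also thin the bacteria that the worms eat. On a shared harvest day, your Pythium would be the underfed group, and its starvation proteins could look species-specific.

Sample according to the free amino acids left in the broth. Appearance won't tell you, because half can vanish by 20% coverage and biomass increases beyond exhaustion. Run a time course for each species against uninoculated broth, sampling Pythium several times daily. Aim for half or more remaining, starting with colonies about 27 mm across, and check every dish's broth before digestion.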